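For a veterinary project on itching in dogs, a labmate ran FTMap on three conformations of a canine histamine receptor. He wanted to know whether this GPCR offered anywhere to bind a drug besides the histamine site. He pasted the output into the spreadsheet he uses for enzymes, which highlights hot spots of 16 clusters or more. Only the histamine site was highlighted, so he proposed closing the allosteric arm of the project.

The spreadsheet applies a soluble-protein rule that can be expected to discard more than a third of real interior allosteric sites in GPCRs. A main hot spot of 7 to 13 clusters is compatible with potent binding here, probably in part because the histamine site and lipid grooves soak up probes.

He should ask where each pocket places within its own map. After cutting the models down to the helical bundle and completing the side chains, he should run FTMap alongside FTSite and retain whatever either program puts first, second or third in any conformation. For the remaining pockets, he should total the hot spots that share a cavity and lie roughly 5 Å apart or less, then see whether that total makes the top three. This pooling is only lightly supported, so he should try the whole procedure on a related receptor with a known modulator.

Once the histamine and lipid sites are labeled, any other retained pocket deserves an experimental test, although ranking alone cannot promise a drug. Closing the project now would be premature.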